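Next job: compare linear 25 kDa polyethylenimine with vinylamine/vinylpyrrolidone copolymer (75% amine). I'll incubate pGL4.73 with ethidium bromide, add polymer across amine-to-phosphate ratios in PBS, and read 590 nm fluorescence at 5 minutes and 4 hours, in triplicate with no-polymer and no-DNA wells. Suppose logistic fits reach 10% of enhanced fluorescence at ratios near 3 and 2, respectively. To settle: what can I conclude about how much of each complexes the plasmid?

Ethidium fluoresces strongly when intercalated. As a polycation binds and condenses the plasmid, dye is expelled and fluorescence falls from the no-polymer level towards the no-DNA level.

Could the bound dye itself raise the polymer requirement? Ethidium carries one charge and exchanges rapidly, whereas each polymer chain binds through many charges at once, so the dye is a weak competitor, especially in PBS. Both titrations also share the same dye loading, so any small shift should be similar and is unlikely to explain 3 versus 2. The 4-hour reading will show whether displacement had settled by 5 minutes.

I can conclude that complexation in PBS is essentially complete at an amine-to-phosphate ratio of about 3 for polyethylenimine and 2 for the copolymer, which needs about a third fewer amines. One microgram of DNA contains roughly 3 nmol of phosphate, so this means 9 and 6 nmol of amine. At roughly 43 and 80 g per mole of amine as free bases, that is about 0.4 µg of polyethylenimine or 0.5 µg of copolymer.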